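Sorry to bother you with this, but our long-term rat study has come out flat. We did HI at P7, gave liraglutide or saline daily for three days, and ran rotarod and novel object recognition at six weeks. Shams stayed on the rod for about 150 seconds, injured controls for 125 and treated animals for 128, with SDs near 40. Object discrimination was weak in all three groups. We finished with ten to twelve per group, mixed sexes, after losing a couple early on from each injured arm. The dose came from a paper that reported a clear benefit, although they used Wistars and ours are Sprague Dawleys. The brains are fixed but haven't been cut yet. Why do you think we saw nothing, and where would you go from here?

My best bet is that the tests had too little room to show protection, so the study is inconclusive. Your rotarod deficit was 25 seconds against an SD of 40. Detecting even complete rescue with 80% power would take about 40 rats per group, and half rescue about 160.

I'd consider these explanations, in order:

1. The tasks were insensitive. Rats compensate well on rotarod after P7 HI, and weak discrimination in shams means object recognition didn't work as a memory test. Check the videos for low exploration and object or side preferences.
2. The injury was mild or variable. This is common in the model, and the early deaths may have removed the worst affected. If so, pilot the hypoxia duration with tight control of pup temperature.
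3. The regimen didn't protect. Compare first dose timing, route and injury severity with the paper before blaming strain.

Cut the brains next, because they'll best separate these. Measure hemispheric and hippocampal volume loss blind, on cresyl violet sections about every 500 µm, and plot it against each animal's behaviour. Small or very scattered lesions in saline animals point to the model. Substantial lesions that are smaller with liraglutide suggest protection your tests missed. Similar substantial lesions in both arms point towards the regimen, provided the confidence interval excludes a worthwhile benefit. In that case, run a short dose and timing study with histology at seven days before another long cohort. Include blood glucose in both injured arms before dosing and at 30 minutes, two hours and 24 hours. The related drug semaglutide can cause hypoglycaemia in injured mouse pups, which may mask protection, though this may not apply to liraglutide in rats. If glucose falls, retest at a lower dose with oral glucose, supplementing controls too.

For the next behavioural study, I'd use cylinder and foot fault tests, which suit a unilateral lesion, or the staircase test for skilled reaching, plus the water maze for memory. Confirm a clear gap between shams and injured animals first, and size the study to detect partial rescue. Randomise within litter and sex. Plot the current data by sex too, but with five or six of each per group, treat any pattern as a lead to follow up.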